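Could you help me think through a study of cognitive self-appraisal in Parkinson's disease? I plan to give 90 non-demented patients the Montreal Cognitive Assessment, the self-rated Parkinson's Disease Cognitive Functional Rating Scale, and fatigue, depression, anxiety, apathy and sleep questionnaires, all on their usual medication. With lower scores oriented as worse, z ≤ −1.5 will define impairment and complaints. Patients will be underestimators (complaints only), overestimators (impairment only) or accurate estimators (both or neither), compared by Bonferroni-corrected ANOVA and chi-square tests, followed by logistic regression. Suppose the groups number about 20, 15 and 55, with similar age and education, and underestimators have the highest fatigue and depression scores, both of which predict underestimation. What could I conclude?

Two cut-offs create four cells, and your scheme merges the two in which self-report and testing agree. Underestimators, who complain despite a normal screen, are thus compared with a mixture of unimpaired patients without complaints and impaired patients with them.

Could that mixture have produced your result? In a non-demented sample, most of the 55 will probably have neither impairment nor complaints. For the remainder to create the difference, they would need unusually low fatigue and depression, dragging the reference mean down. Patients who are impaired and know it are likely, if anything, to be more tired and depressed. Including them should therefore narrow the gap, and removing them would probably sharpen it. Showing the two cells separately in your descriptive table will make the composition clear.

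You could conclude that greater fatigue and depression are associated with reporting cognitive difficulty despite an unimpaired Montreal Cognitive Assessment, and that age and education are unlikely to explain this. If both remain significant in the same model, each carries information beyond the other. With 20 underestimators, keep that model to about two predictors and give odds ratios with confidence intervals.

Here, "predict" means a cross-sectional association, and "underestimation" is relative to a brief screen, so it does not establish that the complaints are mistaken. Clinically, the finding would support assessing mood and fatigue whenever a patient's cognitive complaints exceed what screening shows.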